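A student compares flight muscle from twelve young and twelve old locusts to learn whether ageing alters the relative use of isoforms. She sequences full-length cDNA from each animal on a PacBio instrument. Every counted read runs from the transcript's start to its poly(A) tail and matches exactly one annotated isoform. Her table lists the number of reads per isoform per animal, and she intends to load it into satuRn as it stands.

**1. When do transcript counts need adjusting before a usage test?**

They need it when reads fit several isoforms, as short reads often do, because uncertain assignment adds variance. Dividing each transcript's counts by its overdispersion, estimated from bootstrap or Gibbs resamples, then benefits edgeR, limma and DEXSeq. It does little for DRIMSeq and harms satuRn's ranking, so satuRn takes raw estimates even then.

**2. Does her table need adjusting for any of these programs?**

No. Each read identifies a single isoform, so there is no assignment uncertainty to remove. She should filter sparse isoforms, supply the unaltered counts with gene identifiers, and test old against young as planned.

**3. Does she have enough animals for satuRn?**

Probably. It detects little with three to five per group, where edgeR's rewritten diffSplice offers far more power with false discovery control, but it improves at around ten. That guidance concerns short reads, and findings differ between labs. She should therefore check that her P-value histogram is level apart from a peak near zero.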